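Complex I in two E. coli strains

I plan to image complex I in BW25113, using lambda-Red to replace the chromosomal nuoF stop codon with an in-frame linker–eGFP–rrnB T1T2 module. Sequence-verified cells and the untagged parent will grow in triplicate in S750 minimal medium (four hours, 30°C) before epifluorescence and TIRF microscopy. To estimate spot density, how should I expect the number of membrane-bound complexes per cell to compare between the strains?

Let's draw what differs between the strains. We have added eGFP to NuoF, but also a strong double transcription terminator. The nuo genes form one operon, running from nuoA to nuoN, so rrnB T1T2 after nuoF will stop most transcripts before nuoG.

Those downstream genes encode NuoG, which connects the NuoE–NuoF pair to the rest of the enzyme, along with NuoI and most of the membrane arm. To preserve normal numbers, we would need substantial readthrough or a strong downstream promoter, and we have no reason to expect either. NuoF–eGFP can still be made, but it will have almost nothing to dock onto. Sequencing would simply confirm this design, and the cells can still grow using the alternative NADH dehydrogenase, NDH-2.

Could eGFP itself obstruct catalysis or assembly? It might have a modest effect, but NuoF sits at the exposed tip of the peripheral arm, where a linked tag is plausibly tolerated. That risk is small beside losing expression of eight subunits.

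We should expect far fewer membrane-bound complexes in the tagged strain, possibly almost none, with mostly diffuse cytoplasmic fluorescence. Its spot density would not estimate the parent's, and the nonfluorescent parent only measures background. We should rebuild without the terminator, preserving the signals for nuoG translation, then compare membrane deamino-NADH oxidase activity with the parent's before counting spots.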